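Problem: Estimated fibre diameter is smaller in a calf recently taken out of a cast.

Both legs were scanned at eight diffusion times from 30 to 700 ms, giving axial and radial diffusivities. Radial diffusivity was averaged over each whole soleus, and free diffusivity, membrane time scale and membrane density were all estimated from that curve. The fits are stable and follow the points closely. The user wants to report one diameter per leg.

Most people would inspect the residuals and report the difference, and that is right here. Diameters can come out falsely small when free diffusivity, D0, is fixed to axial diffusivity, which probably sets it too high and exaggerates restriction. These fits estimated D0 from the regional radial curves, so that assumption never entered and there is nothing to rescale. Calculate each diameter as 2√(D0·τ)/ζ, using the fitted time scale τ and density ζ. Report both as model estimates with their uncertainties. A smaller value after casting is consistent with disuse atrophy.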